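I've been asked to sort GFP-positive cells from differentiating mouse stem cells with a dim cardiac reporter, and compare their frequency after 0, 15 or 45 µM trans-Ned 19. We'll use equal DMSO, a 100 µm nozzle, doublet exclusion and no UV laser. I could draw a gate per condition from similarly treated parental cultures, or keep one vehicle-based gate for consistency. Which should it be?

Clumps passing as bright cells would be the usual concern, but doublet exclusion covers that. What bothers me is holding a brightness threshold fixed while changing what's in the cells. If a treatment raises the background, the extra light is indistinguishable from label. Injured cochlea can brighten with no calcium indicator in it, probably through cell shrinkage, and so inflate an apparent calcium response.

My extra light would come from trans-Ned 19 itself, whose fluorescence can reach the GFP detector even with UV off. I don't know how much our sorter will see. Any shift would put negative cells in my collection tube, and make the drug look reliably more cardiogenic at the higher dose.

I'll gate per condition, then, and get consistency by using one rule. GFP-negative parental cultures will receive 0, 15 and 45 µM, with matching differentiation, exposure and washing. I'll run them first at the sort settings, mark the 99.5th percentile of each, and sort each reporter culture only against the cutoff for its own dose.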